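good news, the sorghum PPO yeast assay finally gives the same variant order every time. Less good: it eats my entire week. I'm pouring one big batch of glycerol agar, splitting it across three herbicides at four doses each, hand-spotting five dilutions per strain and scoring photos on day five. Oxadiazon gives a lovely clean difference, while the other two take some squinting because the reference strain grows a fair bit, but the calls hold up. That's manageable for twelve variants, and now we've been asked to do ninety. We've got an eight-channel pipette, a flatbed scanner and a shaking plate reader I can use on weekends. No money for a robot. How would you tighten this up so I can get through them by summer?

I'd keep the glycerol agar, since it works, and switch to a 96-position array with one cell density and two doses per herbicide. Save the full dilution series for close calls.

1. Choose conditions from your existing photos. For each herbicide, take the dose that best separates the variants and a higher one to rank strong resistance. For the two murky compounds, try a more dilute inoculum first, since heavy spots exaggerate background growth, then a higher dose. Yeast can need hundreds of times the enzyme IC50, so watch for precipitation. Your single agar batch may also not suit all three, because lowering pH can strengthen one PPO herbicide and weaken another. The direction is hard to predict, so try those two at pH 3 and pH 6, acidifying after autoclaving and cooling because hot acid degrades agar. For each, keep a pH and dose that nearly stop the reference while its solvent control grows well.

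2. Pilot this on your twelve known variants, and move on once it reproduces their order.

3. Make frozen 96-well masters with two independent transformants per variant. Three plates will hold all ninety, plus scattered reference, resistant and empty-vector controls. Put replicates in different positions, because edge spots grow larger.

4. Grow cultures to saturation, dilute them all by the same factor and spot 3 µL with the eight-channel onto well-dried rectangular plates. A printed grid underneath keeps you aligned. Check ODs during the pilot to confirm that you can skip individual normalization.

5. For each master, pour six herbicide conditions and a solvent control at each pH you use. That is 21 plates per run, or 24 with two pH values, and two runs from fresh cultures cover the set. Incubate in the dark, since accumulated porphyrins make cells light-sensitive.

6. Scan on days three, four and five during the pilot, then keep the clearest day. Use fixed settings and an ImageJ grid, subtract background and divide each spot by its matching solvent control. Flag poor growers separately, as their ratios mislead.

7. Repeat your full assay only on borderline variants and the best hits.

Once the strains exist, allow about six to eight weeks. If that's too much, run oxadiazon first, but still test everyone at one dose of the other two, since resistance can be compound-specific. I'd use the reader only for OD checks, because glycerol growth may outlast a weekend and liquid doses would need revalidating.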